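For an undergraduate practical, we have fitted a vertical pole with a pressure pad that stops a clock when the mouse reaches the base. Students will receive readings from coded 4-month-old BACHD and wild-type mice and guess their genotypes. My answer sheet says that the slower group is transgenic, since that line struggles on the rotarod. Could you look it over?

Your answer may be backwards. Poor rotarod performers can beat controls down a pole, including BACHD mice at 2 to 12 months and young N171-82Q mice. The pad also stops the clock whether an animal climbs, slides or drops.

Film each trial, and have students tally slides and falls next to each reading. Ask them to predict from the specific line, age and task, and explain that arriving early with more mistakes does not show better coordination. Not every laboratory sees this pattern, so try known genotypes on your pole before printing the sheet.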